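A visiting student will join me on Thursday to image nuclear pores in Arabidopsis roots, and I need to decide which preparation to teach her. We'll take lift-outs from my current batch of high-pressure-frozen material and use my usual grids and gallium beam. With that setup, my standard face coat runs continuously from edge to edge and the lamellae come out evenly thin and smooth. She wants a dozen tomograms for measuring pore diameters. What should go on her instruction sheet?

The only addition I'd consider is a treatment for curtaining. Root lift-outs can develop those beam-direction streaks, and when they do, lightly polishing a section with an uncovered top doesn't cure them. Putting organometallic platinum on top, polishing at 1 nA and coating the face gives a complete layer and few streaks. Since other labs' results vary, anyone taking that up should first compare it with sections polished at 1 nA ahead of the cap.

However, a complete layer and smooth lamellae are what I get already, and she'll be using the same material and equipment. Whichever part of the longer procedure does the work, there is no defect here for it to remove.

So her sheet will tell her to attach the sections, prepare and coat the faces with my existing settings, thin as normal and find nuclear envelopes in the cryo-TEM overviews. She can look over the platinum edge while choosing targets, as I always do. I'll teach her the standard procedure and spend the remaining time on tilt series.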